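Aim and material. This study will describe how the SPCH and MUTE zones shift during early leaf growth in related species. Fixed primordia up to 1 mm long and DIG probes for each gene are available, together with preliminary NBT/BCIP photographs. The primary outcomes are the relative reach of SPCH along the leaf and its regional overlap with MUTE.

A quick reading of the photographs could place the SPCH limit too low and understate overlap, because dispersed expressing cells may remain colourless. All boundaries, including those from single-probe samples, will therefore come from tyramide fluorescence. After two days of clearing in ClearSee with 1% Calcofluor White, entire primordia will be imaged confocally. Epidermal cells with granular signal absent from sense controls will be assigned their distance from the base divided by primordium length. Since this bias is sparsely documented, we will compare detection methods within each species and apply no correction factor.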